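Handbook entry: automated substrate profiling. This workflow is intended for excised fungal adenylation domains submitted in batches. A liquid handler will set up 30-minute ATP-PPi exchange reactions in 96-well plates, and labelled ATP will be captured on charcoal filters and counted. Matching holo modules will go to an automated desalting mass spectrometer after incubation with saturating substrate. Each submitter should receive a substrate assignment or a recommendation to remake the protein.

The charcoal filters report only ATP labelled by the reverse reaction, exactly as in a tube assay. A functional domain can therefore leave an entire plate blank.

1. Rescreen blank domains by hydroxylamine trapping, because it requires only forward adenylation. Combine 150 µL of substrate mix (50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine, 10 mM substrate) with 150 µL of enzyme mix (100 mM Tris, 20 mM ATP, 20 µM enzyme), both at pH 8.0. Hold at 30 °C for 16 h.
2. Develop the hydroxamate's colour with 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl. Clear at 17,000g for 5 min and read 200 µL at 540 nm against blanks.
3. Load 100 µM holo module with two equivalents each of amino acid and ATP in magnesium buffer for 10 min at 25 °C. Excess makes one fungal glycine-activating module attach several residues, and this limit largely restores the single-residue shift.
4. Also inject a reaction with 1 mM amino acid and 5 mM ATP, since limiting substrate understates chain building.
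5. Repeat blank trapping runs beside a known active domain and its substrate to test the reagents. Recommend revisiting the construct and panel when only that control responds.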